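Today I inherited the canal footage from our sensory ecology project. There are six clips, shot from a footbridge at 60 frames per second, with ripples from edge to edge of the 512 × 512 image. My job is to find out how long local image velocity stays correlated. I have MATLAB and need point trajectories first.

My instinct is to shrink the Kanade-Lucas-Tomasi window, since water deforms. But one ripple looks like the next, and even 31 pixels with three pyramid levels can hop to a wrong match. Those hops would weaken my correlations. I'll go up to 129 × 129 so that many ripples constrain each match, and use one level to keep it nearby. I'll also loosen the forward-backward cutoff to 8 pixels, or I could lose most tracks. These are only roughly tuned starting values, so I'll watch an overlay before processing everything.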